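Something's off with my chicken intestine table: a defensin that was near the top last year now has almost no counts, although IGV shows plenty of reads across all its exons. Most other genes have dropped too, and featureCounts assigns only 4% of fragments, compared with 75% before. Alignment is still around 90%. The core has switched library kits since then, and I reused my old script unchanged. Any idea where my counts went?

Your strand setting is almost certainly wrong for the new kit, so featureCounts is discarding the reads as antisense.

1. Run one BAM with -s 0, -s 1 and -s 2. The correct stranded setting should restore roughly 75% assignment. Most dUTP kits need -s 2, while forward-stranded kits need -s 1.
2. Confirm the orientation with the core or RSeQC's infer_experiment.py, then recount all the new samples. You normally won't need to realign.
3. If all three settings stay low, read the .summary file and check that chromosome names and genome versions match between the BAM and GTF.

Keep last year's libraries on their original setting, and treat kit as a batch effect if you combine the years.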